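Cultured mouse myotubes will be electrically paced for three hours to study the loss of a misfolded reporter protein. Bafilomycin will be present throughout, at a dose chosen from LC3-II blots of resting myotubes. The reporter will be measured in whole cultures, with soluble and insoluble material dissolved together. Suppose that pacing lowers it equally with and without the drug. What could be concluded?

The reporter cannot simply be hiding in a discarded pellet, because both fractions are measured. The weaker link is that the inhibitor is certified in one state and trusted in another. Whenever the change of state could affect the inhibition, an unchanged outcome may mean either that the pathway is unnecessary or that it was never adequately blocked.

Pacing is that change here, and the risk is a premature rejection of autophagy. In SH-SY5Y cells, electrical stimulation can largely wipe out the marker accumulation caused by bafilomycin. This is unexplained, and for muscle it is only grounds for suspicion.

The loss therefore cannot yet be called autophagy-independent. Test the drug during pacing, using reporter-expressing myotubes with and without bafilomycin, both paced and sham-treated. Harvest as the last pulse ends, and blot normalised LC3-II. The drug should raise it in sham cultures. A similar rise in paced cultures would support the usual interpretation, whereas a much smaller one leaves the question open.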